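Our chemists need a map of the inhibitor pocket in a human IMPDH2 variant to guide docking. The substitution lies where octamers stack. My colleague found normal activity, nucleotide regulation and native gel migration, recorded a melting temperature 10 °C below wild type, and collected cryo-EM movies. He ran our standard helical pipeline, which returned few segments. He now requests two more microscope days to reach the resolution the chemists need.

An interface variant can look normal in gels, catalysis and regulation while lying on the grid almost entirely as free building blocks. Here, the substitution's position and the lost stability warn that the tracer may be passing over loose octamers.

Before collecting more, repick the existing images with octamer-sized blobs and a larger pick for pairs. Box each at 1.5–2 times its longest dimension and classify without helical symmetry. Those particles may supply the pocket map. Support for this expectation is preliminary, so inspect the raw images against identically frozen wild type.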